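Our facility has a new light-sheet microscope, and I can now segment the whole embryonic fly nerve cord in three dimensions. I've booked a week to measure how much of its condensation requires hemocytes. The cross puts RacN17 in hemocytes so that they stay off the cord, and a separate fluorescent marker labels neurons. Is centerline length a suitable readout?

Centerline length is fine, but change the cross. Immobilized hemocytes go on loading the head with collagen IV. The resulting embryos have gut hernias and misshapen cords, and they condense less than embryos with no hemocytes, so even perfect segmentation would exaggerate the requirement.

Spend the week on a serpent allele that abolishes hemocyte formation, after staining whole embryos to verify the loss. Report one minus the ratio of mutant to sibling fractional shortening. The size of the RacN17 excess is poorly established, so mount some of those embryos alongside if you want to see it.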